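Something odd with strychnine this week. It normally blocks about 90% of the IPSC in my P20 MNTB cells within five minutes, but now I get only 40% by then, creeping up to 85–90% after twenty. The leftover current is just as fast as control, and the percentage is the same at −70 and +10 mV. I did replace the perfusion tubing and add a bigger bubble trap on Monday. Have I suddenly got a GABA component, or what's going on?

This looks like slow drug delivery from the new plumbing. A bigger bubble trap acts as a mixing chamber, so strychnine takes longer to reach full concentration. The final block is essentially unchanged, whereas a new GABA component would leave a larger, usually slower, residual current.

There are three things to check, likeliest first:

- The trap holds too much liquid. A mixed volume needs about three turnovers for 95% exchange, so 10 ml at 2 ml/min takes 15 minutes. Refit the old trap or lower the liquid volume to 0.5–1 ml.
- The new tubing has reduced flow or added dead volume. Collect the outflow for a minute, aiming for your previous rate or about 2–3 ml/min, and keep the line short.
- The tubing is taking up some strychnine. This is most plausible with silicone or soft PVC, so use PTFE or polyethylene wherever you can.

The quickest test is to switch to dyed solution with no slice present and time its arrival in the chamber. A gradual build in colour points to mixing, while a late but sharp arrival points to the line. For a proper time course, switch to diluted ACSF and follow the junction current with an open pipette where the slice normally sits. Aim for near-complete exchange within two minutes.

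If exchange is already fast, try a fresh strychnine aliquot, since a weak solution also blocks more slowly, and then return to the old tubing type. Should you still want to exclude GABA, add 10 µM gabazine once the block has plateaued. A small effect on the last 10% would be unsurprising.

This week's cells should be usable if you measured at the plateau and series resistance stayed stable, but recheck any other drug applications or washouts since Monday. Check the bath temperature too, because a change in flow can shift it when you use an inline heater.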